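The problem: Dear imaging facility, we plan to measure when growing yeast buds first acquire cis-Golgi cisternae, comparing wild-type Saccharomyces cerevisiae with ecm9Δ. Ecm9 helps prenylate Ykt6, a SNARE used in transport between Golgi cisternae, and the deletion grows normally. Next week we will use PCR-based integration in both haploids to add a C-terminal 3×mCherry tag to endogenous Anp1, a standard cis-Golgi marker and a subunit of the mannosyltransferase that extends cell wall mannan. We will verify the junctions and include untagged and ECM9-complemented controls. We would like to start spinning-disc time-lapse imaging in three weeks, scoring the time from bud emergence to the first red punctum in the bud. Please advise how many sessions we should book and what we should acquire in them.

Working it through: Thank you for the details. The booking depends on whether a first red punctum will mean the same thing in both strains.

Slower growth could delay Golgi arrival nonspecifically, but your deletion grows normally and you are timing from bud emergence. Fluorophore maturation and bleaching should be similar under identical acquisition, and your untagged controls cover autofluorescence. None of these would make us change the design.

The marker's dependence on your mutation is more troubling. Anp1 stays in early cisternae by being continually recycled as they mature, and Ykt6 serves transport between those cisternae. If that recycling weakens in ecm9Δ, Anp1 could drift into later compartments or be lost to the vacuole. Cisternae might then enter the bud on time but be too dim to score. Alternatively, because mCherry remains fluorescent in vacuoles, an inherited vacuolar fragment could be scored as an early arrival. A bulky tag might also be tolerated in wild type yet compromise Anp1 when trafficking is already weakened.

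We are inferring this risk from the pathway and do not know that it occurs. However, normal growth does not exclude it, correct junctions say nothing about localisation, and complementation would rescue a marker artefact just as well as a real delay.

During next week's construction, we would therefore add a green early Golgi marker that is recruited from the cytosol, such as the COPI subunit Sec21, making it both alone and alongside tagged Anp1. It does not label exactly the same stage, but it needs no retrieval through the membrane pathway.

Please book one pilot session for now. Acquire two-colour stacks of wild-type, deletion and complemented cells with a blue vacuolar stain, comparing Anp1 punctum brightness and overlap with Sec21 and vacuoles. Follow these with trial movies through the whole bud, about every thirty seconds, including brightfield. If Anp1 behaves alike across strains, book three sessions with independent cultures and all genotypes in each. If it does not, use those sessions to time Sec21 in the strains with untagged Anp1.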